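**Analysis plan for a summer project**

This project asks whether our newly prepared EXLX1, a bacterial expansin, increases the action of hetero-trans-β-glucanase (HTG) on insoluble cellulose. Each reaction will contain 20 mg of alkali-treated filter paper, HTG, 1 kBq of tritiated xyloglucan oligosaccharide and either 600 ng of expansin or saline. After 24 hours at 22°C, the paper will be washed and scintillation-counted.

**Outcome.** The outcome is R, the mean count with expansin divided by the mean count with saline, after inactive-HTG blanks are subtracted from both.

**Selection of pH.** Triplicates will be run at pH 4.5, 5.5, 6 and 6.8, each verified in a scaled-up mock mixture because phosphate in the saline shifts the succinate buffer. We will select the largest reproducible R whose counts clearly exceed background, then confirm it in a separate run. Selecting the highest raw count would favour HTG's optimum, pH 5.5, where even good expansin gives R near 1. We anticipate the greatest stimulation at 4.5 and moderate stimulation at 6–6.8. That expectation has a narrow evidence base, so no effect size is assumed.

**Specificity.** All reactions will contain 0.33 mg/ml bovine serum albumin (BSA), because otherwise any protein might raise counts by limiting HTG's immobilisation on paper.

**Decision.** We will report stimulation if it grows with dose, withstands extra BSA and is absent with soluble xyloglucan as the substrate. Expansin alone must give background counts.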